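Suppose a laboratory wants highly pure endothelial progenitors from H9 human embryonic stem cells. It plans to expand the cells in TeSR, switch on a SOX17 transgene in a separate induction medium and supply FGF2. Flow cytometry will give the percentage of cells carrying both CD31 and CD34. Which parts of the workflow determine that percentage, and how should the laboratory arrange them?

A double-positive percentage reflects both the treatment applied and the cells that received it. Those cells have spent their preceding passages in maintenance medium, so that medium is an input even though it is removed on day 0.

For H9 cells, this input changes the answer. Under SOX17 and FGF2 programming, cultures coming from E8 reach approximately 90% CD31+CD34+, and cultures coming from TeSR fall short of them.

It follows that varying the induction on a single TeSR stock can only identify the best conditions for that stock. All the samples share the same history, and comparing them cannot expose what that history costs.

The correction therefore belongs before induction. Transfer the cells to E8 and passage them several times, treating three as a working choice that can be adjusted. Then induce SOX17, retain FGF2, which E8-grown cells still require for strong CD31, and score the two markers together on days 5 and 8. The laboratory should establish its E8 culture first and refine the induction afterwards.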